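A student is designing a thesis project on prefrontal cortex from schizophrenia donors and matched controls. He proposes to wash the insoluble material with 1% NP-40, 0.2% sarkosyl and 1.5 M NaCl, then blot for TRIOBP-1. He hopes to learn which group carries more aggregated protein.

Would a weaker patient band mean less aggregation?

It would not establish that. TRIOBP-1 is an actin-binding protein, and these washes fail to clear actin from rodent brain pellets. In some collections of human cortex, this mild treatment gives patients about half the control signal, while stringent treatment detects the protein commonly in patients and rarely in controls. Those patients likely have more aggregation.

What should he do instead?

He should extract in cold Triton buffer and wash twice in 1.6 M sucrose with Triton. Next come 16 hours of DNase I digestion in 1 M NaCl with magnesium and calcium, an enzyme-free wash and two 0.5% sarkosyl washes. Each wash ends with 45 minutes at 130,000 × g.

How will he know that it is ready for the donors?

He should blot input and pellet from tissue known to contain aggregated DISC1. Once the pellet keeps DISC1 and lacks actin, he should process the cohort, score bands without knowing the diagnoses and compare the proportions that are positive.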